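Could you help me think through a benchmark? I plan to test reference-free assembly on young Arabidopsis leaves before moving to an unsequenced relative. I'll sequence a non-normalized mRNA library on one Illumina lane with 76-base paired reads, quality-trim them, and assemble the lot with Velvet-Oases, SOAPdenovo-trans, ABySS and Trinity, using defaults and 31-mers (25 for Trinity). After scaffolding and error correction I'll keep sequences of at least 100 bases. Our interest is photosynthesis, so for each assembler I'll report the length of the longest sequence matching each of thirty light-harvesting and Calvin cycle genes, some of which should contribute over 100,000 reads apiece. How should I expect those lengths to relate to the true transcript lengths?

The natural expectation is that these genes, having the most reads, will all assemble at nearly full length.

However, 100,000 reads of 76 bases on a transcript of about 1,200 bases gives roughly 6,000-fold coverage. Even at 0.3% error after trimming, each possible substitution appears about six times at each position. False k-mers then survive low default cutoffs and create branches at which contigs break. The near-identical Lhcb1 and RbcS family members add real branches. Error correction after assembly cannot restore the missing joins, and fragments under 100 bases will be discarded.

I therefore expect the longest match to fall well short for a number of your most abundant genes, with some possibly missing, while less extreme ones assemble well. The shortfall will depend on the assembler, and Trinity, which prunes errors by relative abundance, will probably cope best. Add assemblies of 1% and 10% subsamples, or digitally normalize to about 50-fold, and include moderately expressed genes for comparison. For the very top transcripts, fewer reads should often give longer sequences.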